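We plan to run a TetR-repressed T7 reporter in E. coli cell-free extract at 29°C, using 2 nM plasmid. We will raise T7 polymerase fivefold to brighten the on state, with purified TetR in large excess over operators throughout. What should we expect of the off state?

Running short of repressor is the familiar concern, but your excess covers that.

You are pushing harder on something that is merely held back, and any fraction that escapes grows with the push. People told to stop aiming in reaching experiments probably still aim slightly, which matters most when their strategy is strongest. With TetR restraining and polymerase pushing, your off state may brighten and your contrast disappoint.

In living E. coli, leak above background resists extra repressor and equals δx. Here δ is operator-specific, and x is polymerase level over the core's activation constant. That predicts roughly fivefold more leak, but the cause might involve DNA replication, so extract could differ. Titrate polymerase without TetR, fitting a competitive-binding model with a free activation exponent. Then titrate TetR to a plateau at both polymerase levels. If (floor − background)/x agrees, use it as δ and add δx to predict other cores.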